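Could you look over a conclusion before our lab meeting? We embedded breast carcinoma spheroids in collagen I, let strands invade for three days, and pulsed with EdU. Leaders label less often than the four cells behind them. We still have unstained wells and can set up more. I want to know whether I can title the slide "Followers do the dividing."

Hold that title. Cells can replicate as followers and advance during G2, so poorly labeled leaders may divide most. Two-color FUCCI cannot settle this, since it merges S with G2.

At each rank, divide the G2 count (cytoplasmic cyclin B1, no phospho-histone H3) by the EdU count. A ratio climbing tipward suggests drift. Then fix immediately after pulses lasting 15 to 120 minutes, and see whether older, EdU-negative G2 cells lie ahead of labeled ones. Labs disagree on this effect, so count live divisions per cell-hour by rank before choosing your title.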